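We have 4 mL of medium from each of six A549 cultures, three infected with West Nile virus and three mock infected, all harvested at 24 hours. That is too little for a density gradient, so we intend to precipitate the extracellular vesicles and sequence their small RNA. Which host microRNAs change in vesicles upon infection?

Consider what precipitates. A mock pellet contains vesicles, whereas an infected pellet also contains virions, with their genomes and possibly host RNA. Deleting viral reads neither restores sequencing depth nor identifies that host RNA, so removal must precede extraction.

RNase cannot enter intact virions. Heat opens them and abolishes detectable infectivity, but leaves traces of viral RNA. Because vesicles withstand heat better, applying both together digests virion contents while surviving vesicles protect theirs.

The procedure follows from this. Clarify at 5,000 × g for 1 hour at 4°C. Add RNase A to 1 U/mL without detergent, then heat at 56°C for 1 hour. Remove denatured protein at 3,000 × g for 15 minutes at 4°C. Precipitate the supernatant with ExoQuick-TC, drain thoroughly, and lyse directly in strong denaturant. Treat mocks identically, or processing will masquerade as infection.

Evidence for cargo preservation is only qualitative, so first compare host RNAs in treated and untreated mock preparations. Confirm clearance by both viral RT-PCR and plaque assay, maintaining containment meanwhile.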